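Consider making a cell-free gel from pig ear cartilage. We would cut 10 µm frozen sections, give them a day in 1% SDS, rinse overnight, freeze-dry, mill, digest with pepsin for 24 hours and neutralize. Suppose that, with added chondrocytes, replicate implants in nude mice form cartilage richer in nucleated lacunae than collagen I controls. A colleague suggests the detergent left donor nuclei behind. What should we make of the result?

The colleague's concern is reasonable for intact cartilage, where dense matrix shelters cells and slows detergent entry. A donor chondrocyte in this preparation has a very different experience. It is first frozen without protection, then sectioned at 10 µm, which is about its own diameter or less. Most lacunae are cut open, and any cell still enclosed lies within about 5 µm of a surface. Even with diffusion slowed a hundredfold, SDS would cover that distance in seconds to minutes. It has a whole day to dissolve the membranes and strip proteins from the chromatin.

Whatever remains is rinsed, dried, milled and held in acidic pepsin for another day, which breaks down both nuclear proteins and the surrounding lacunar architecture. Some DNA fragments may persist, particularly without a nuclease step. To explain the result, however, large numbers of recognisable nuclei would have to survive all this and then persist inside lacunae throughout implantation. That is very unlikely. A DNA assay and nuclear stain of the unseeded gel would document its cleanliness, but residual DNA would not amount to nucleated cartilage.

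The added chondrocytes face a different possible hazard, since SDS binds matrix and may outlast a rinse. They would meet it as soon as they were mixed into the neutralized gel, and a harmful dose would damage their membranes. Thin sections wash efficiently, though, and toxicity would reduce cartilage formation, so it cannot readily explain an advantage over collagen I.

The result is best taken at face value. Given comparable seeding, the cartilage-derived gel supports formation of lacuna-rich cartilage better than collagen I in this model. The nuclei most plausibly belong to the added chondrocytes and their descendants, and donor carryover is not a credible explanation. The comparison does not identify whether matrix composition, mechanics or cell retention provides the benefit.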